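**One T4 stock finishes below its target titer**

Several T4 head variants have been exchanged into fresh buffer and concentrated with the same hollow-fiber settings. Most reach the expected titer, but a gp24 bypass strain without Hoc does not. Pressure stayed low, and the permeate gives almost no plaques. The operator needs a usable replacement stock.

Suspect inactivation of retained phage. Although Hoc usually matters little for stability, strains missing both it and gp24 can be flow-sensitive. Exchange fresh lysate by gravity size exclusion on Sepharose 4B in the final buffer, collect the void-volume peak and titer it. Evidence is limited, and no safe pressure is established. Return to filtration only after repeated pilots, with wild-type and unpumped controls, recover enough infectious phage. Judge them by (output titer × output volume)/(input titer × input volume), because concentration masks losses.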